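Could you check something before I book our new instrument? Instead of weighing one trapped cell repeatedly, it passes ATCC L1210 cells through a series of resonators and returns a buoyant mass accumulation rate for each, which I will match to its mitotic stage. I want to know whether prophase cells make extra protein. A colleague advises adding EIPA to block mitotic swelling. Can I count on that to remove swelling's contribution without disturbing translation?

Yes. In ATCC L1210 cells, EIPA removes the extra early mitotic mass accumulation and leaves protein synthesis unchanged. Your resonators sense the same buoyant mass, so this applies to them too. The treated rate is not a corrected biosynthesis rate, however, because prophase translation stays high while the rise disappears.

Run cells with and without 10 µM EIPA, added 1–4 hours before mitosis and kept present. In both conditions, confirm translation with 10-minute O-propargyl-puromycin pulses, normalising prophase to G2. Answer your protein question from that labelling, and report mass gain separately.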